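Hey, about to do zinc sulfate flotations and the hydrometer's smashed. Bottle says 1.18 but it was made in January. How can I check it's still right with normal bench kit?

Weigh it against the same volume of water. The ratio is the specific gravity, and using the same pipette for both cancels most of the volume error.

1. Bring the solution and some distilled water to room temperature. Mix the bottle well, redissolving any crystals.
2. Tare a small beaker on a balance reading to 0.01 g, pipette in 10 mL of water and note the weight.
3. Rinse the pipette with the zinc sulfate, tare again and weigh 10 mL of that.
4. Divide the solution weight by the water weight, then repeat to check. Expect about 11.8 g against 10.0 g.

If you get 1.18 to 1.20, carry on. Aim for 1.18 for fresh faeces and 1.20 for formalin-fixed samples. The solution keeps well when tightly capped, and any drift is usually upwards from evaporation.

If it's high, add about 5.5 mL of water per 100 mL for each 0.01 over. If it's low, dissolve roughly 2 to 2.5 g of zinc sulfate heptahydrate per 100 mL for each 0.01 under. Reweigh after either adjustment.

With a balance that only reads to 0.1 g, use 100 mL in a volumetric flask or measuring cylinder. Skip the urine refractometer, as its scale doesn't go high enough. Read your slides promptly, because Giardia cysts distort even at the correct density.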